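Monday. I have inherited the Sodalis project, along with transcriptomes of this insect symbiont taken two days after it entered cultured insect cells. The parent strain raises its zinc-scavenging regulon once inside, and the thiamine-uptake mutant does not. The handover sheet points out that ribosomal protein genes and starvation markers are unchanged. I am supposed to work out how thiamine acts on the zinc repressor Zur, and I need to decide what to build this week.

Wouldn't a mutant that had simply gone quiet look identical? Those unchanged markers are only shares of the RNA pool, so I have no evidence of new synthesis.

I'll build anhydrotetracycline-inducible GFP into both strains and check it in broth. Constitutive GFP would linger and fool me. Then I'll pulse separate wells just after entry, to prove delivery, and at two days, scoring the responding fraction against vehicle wells and plating alongside. If the mutant stays alive but loses a response that the parent keeps, I'm looking at quiescence. Zur can wait until I know.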